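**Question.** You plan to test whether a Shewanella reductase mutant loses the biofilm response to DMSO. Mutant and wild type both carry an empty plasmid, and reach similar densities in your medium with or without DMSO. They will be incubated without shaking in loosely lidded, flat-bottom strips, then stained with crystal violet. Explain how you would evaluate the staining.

**Model answer.** Poor mutant growth is the obvious concern, but the similar densities answer it.

What remains is that one vessel holds subpopulations in different conditions, and lumping them lets one offset or dilute another. Likewise, the benefit of dormancy to stressed cultured cells looks too small when the "dividing" comparison group includes cells that have since stopped dividing and survive well.

The subpopulations here are the aerated ring and the oxygen-limited bottom film. Respiration of DMSO mainly increases the latter, but empty plasmid can expand the former until a twofold effect is undetectable in the total. The mutant would then be wrongly judged normal.

I would therefore detach the dried strips and record side and bottom views before any solvent goes in. Ring and bottom would be scored separately, with the bottom's DMSO response chosen in advance as the main comparison. Plasmid-free wild type and mutant, each with and without DMSO, would test the gene directly and expose any shift caused by the vector or its selection.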